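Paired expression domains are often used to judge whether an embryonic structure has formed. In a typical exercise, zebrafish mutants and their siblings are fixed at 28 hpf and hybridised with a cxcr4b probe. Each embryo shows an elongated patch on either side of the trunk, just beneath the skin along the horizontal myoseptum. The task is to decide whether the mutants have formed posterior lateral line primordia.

A marker can mislead when a neighbouring population also expresses it. This happens with cxcr4b in the epithalamus at 28 hpf, where pineal projection neurons can pass for habenular progenitors and scoring must wait until about 36 hpf. The patches in this exercise lie on the trunk, where their shape and superficial position identify the migrating primordia, which already express cxcr4b strongly. Score the existing embryos directly. View each flank, record whether a primordium is present, and compare its somite position with that in stage-matched siblings. The patches show that the primordia have formed.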